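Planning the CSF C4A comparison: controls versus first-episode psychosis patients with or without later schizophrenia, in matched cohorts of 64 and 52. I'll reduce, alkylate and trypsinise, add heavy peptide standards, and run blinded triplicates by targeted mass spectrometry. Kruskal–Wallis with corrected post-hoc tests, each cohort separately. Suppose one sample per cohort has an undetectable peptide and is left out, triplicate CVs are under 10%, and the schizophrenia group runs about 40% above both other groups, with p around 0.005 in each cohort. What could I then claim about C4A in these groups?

The obvious reading is that C4A is elevated specifically in patients who later develop schizophrenia. Excluding undetectable samples could bias this, since they are probably the lowest values. However, only one of 64 and one of 52 are lost. Even if both belonged to the schizophrenia group, restoring each at the bottom rank would only modestly weaken a p near 0.005, and would barely move the median. In either other group, it would strengthen that contrast. The reading holds: with the corrected pairwise tests agreeing, I could claim that CSF C4A is about 40% higher in first-episode patients later diagnosed with schizophrenia than in other patients or controls, replicated in two cohorts.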